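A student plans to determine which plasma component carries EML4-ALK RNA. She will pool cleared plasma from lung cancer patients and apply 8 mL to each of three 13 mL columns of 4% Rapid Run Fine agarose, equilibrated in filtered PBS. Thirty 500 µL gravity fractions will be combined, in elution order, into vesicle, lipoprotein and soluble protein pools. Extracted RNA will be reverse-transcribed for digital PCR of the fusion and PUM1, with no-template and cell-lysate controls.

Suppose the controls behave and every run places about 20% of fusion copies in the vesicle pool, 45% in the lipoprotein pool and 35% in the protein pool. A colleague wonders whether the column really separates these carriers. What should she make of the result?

It helps to look at what this separation normally depends on. Plasma vesicle protocols typically put about 0.5 to 1 mL on a column of this size. Nothing binds or concentrates during size exclusion, so each component emerges in a band at least as wide as the volume loaded. The method works only when that volume is smaller than the gap between elution positions. Her 8 mL is about 60% of the bed.

As a rough estimate, a 13 mL bed has a void volume of 4 mL, and soluble proteins start emerging at around 10 mL. Counting from the start of loading, vesicles would therefore elute from about 4 to 12 mL and proteins from about 10 to 18 mL, with lipoproteins overlapping both. Vesicles would run through most of the useful fractions, and her 15 mL collection would miss some protein. The viscosity of undiluted plasma can smear the bands further, and the largest lipoproteins overlap vesicles even on a good column, but both effects are secondary to the load.

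That overlap is large enough to explain the whole result. If every fusion copy were in vesicles, cutting their 8 mL band into successive portions of 1.6, 3.6 and 2.8 mL would give 20%, 45% and 35%. The runs would agree because they share the same overload, and the PCR controls say nothing about separation.

Her colleague is right to doubt it. She has detected fusion RNA in the plasma, but cannot assign it to carriers or conclude that 80% lies outside vesicles. She should load about 0.5 to 1 mL per column and combine matching fractions across runs, or use a bed of roughly 100 to 150 mL for 8 mL. Before pooling, she should locate CD9 or CD63, ApoB, ApoA-I and albumin in individual fractions, then repeat the RNA measurement using those boundaries.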